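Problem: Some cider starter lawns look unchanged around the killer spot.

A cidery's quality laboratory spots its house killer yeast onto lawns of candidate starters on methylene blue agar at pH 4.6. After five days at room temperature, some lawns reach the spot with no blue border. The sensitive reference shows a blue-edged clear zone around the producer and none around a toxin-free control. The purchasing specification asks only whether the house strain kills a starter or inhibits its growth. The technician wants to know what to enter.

Score these plates in the usual way and enter "no killing or growth inhibition detected."

An unchanged lawn at day five can mislead when the question is whether a yeast responds to a toxin in any way. Cells may survive and elongate, later forming a raised white halo that clearing, staining and colony counts all miss. That question calls for longer incubation, microscopy and comparison with a cured producer. Here, the specification concerns only killing and inhibition, which are exactly what the conventional assay measures. A change in shape would not alter the entry.

1. Check the positive control. The sensitive reference has a clear zone with a blue edge, so the producer is active under these conditions.
2. Check the toxin-free spot. It has no zone, which supports reading the reference's zone as a toxin effect.
3. Inspect each candidate lawn away from the spots. Repeat any plate where growth is too patchy or sparse for a zone to be visible.
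4. Look for clearing around the producer. Where present, measure from the edge of the spot to the edge of lawn growth, and record this as inhibition.
5. Look for blue lawn cells near the producer, using distant lawn as the background. Record staining separately as evidence of death.
6. Confirm that replicate plates agree, and repeat any doubtful pairing.
7. For starters with neither feature, write "no killing or growth inhibition detected; morphology not assessed." Include the producer, medium, pH, temperature and reading day, because killer activity depends on the conditions.

The plates can then be discarded and the report sent to purchasing. No extended incubation or cell shape counts are needed for this decision.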